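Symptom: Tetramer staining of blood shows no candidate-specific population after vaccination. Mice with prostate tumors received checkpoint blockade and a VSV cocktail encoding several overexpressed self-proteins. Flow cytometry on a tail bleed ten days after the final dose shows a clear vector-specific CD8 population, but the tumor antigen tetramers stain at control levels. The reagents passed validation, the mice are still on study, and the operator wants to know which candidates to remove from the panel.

Possible cause: The bleed may have preceded the response. CD8 cells recognizing a vector-encoded self-antigen can accumulate over weeks, beyond the antiviral peak. Sharing the dose among vectors can keep them below detection for longer, whichever instrument counts them.

Action: Leave every candidate in the panel and bleed again about 30 days after the final dose. Keep staining and gates unchanged, and collect enough events to resolve rare cells. Calculate frequency as 100 × tetramer-positive CD8 cells / total live CD8 cells. Compare with same-day samples from irrelevant-vector mice matched for total dose and blockade, and include blockade-only mice. Retain candidates that exceed the vector controls, confirming specificity by peptide restimulation. Before abandoning a negative, test its vector alone at full dose with another late readout.

Checks: Plot both bleeds for each animal and record losses, since the death of weak responders can raise the average by itself. Support for the delay is limited and comes from ELISPOT, so verify the timing in blood. Add a further bleed when frequencies are marginal but rising.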